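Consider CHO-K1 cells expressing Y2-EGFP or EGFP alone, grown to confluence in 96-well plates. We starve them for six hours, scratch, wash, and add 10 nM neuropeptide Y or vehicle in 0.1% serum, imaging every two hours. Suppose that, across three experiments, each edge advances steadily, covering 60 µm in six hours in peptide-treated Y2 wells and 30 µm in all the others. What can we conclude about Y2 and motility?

We can conclude that activating Y2 with neuropeptide Y increases the motility of these cells, doubling the rate of edge advance from 5 to 10 µm per hour. The response needs both ligand and receptor, since peptide does nothing in EGFP-only cells and Y2-EGFP does nothing with vehicle. We might ask whether extra cell division fills the gap, but that would be too slow here. Starved, confluent cells prompted to re-enter the cycle would need well over six hours to add many daughters, and would give a late acceleration. We instead see a steady advance from the first images, so we attribute the additional 30 µm to faster migration.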